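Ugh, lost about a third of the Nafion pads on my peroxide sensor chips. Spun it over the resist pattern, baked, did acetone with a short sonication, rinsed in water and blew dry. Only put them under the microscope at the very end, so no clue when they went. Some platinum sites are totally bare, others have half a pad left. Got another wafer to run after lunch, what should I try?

I'd use very thick resist and drop the sonication and the water rinse. My best bet is that the Nafion ran continuously over the resist edges and sonication ripped the pads away with the waste, which fits the half pads. It also grips platinum weakly and swells in solvents and water, so the rinse and blow dry could have finished off loosened ones.

Before committing the wafer, take a coated scrap through the old process, looking after the soak, sonication, rinse and drying. Keep it wet in a covered glass dish for the early checks. Ragged tears point to bridging, while whole pads curling or floating point to adhesion.

For this afternoon, try this, ideally on a second scrap first:

1. Pattern 15 to 20 µm of a resist such as AZ 4620. Deep wells help isolate each pad as it dries. Even ten times the dry film thickness may be too shallow, probably because the much thicker wet layer submerges the step. The minimum is uncertain, so check your smallest pads.
2. Descum the developed openings in oxygen plasma for about 30 seconds at 50 to 100 W, then coat promptly. Resist residue could explain the completely bare sites.
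3. Keep the Nafion to a few hundred nanometres or less, measured inside the wells. Dilute further if it bridges.
4. Cure at 120 °C for 20 minutes to promote bonding, provided there's no enzyme on board, and confirm that the resist still strips. Underbaked Nafion is more vulnerable to solvent.
5. Soak in acetone with gentle rocking just until the field clears, helping stubborn areas with a pipette.
6. Rinse briefly in fresh acetone and air dry. Skip IPA, which can swell or redissolve the pads.

Soak one finished chip in your measurement buffer and inspect it again. If pads still float off, try an aminosilane primer such as APTES, which anchors them to surrounding oxide or nitride.

If the scrap still tears, skip liftoff and spot 0.5 to 1% Nafion onto each site, or coat everything with the contacts masked if your sensor tolerates that.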